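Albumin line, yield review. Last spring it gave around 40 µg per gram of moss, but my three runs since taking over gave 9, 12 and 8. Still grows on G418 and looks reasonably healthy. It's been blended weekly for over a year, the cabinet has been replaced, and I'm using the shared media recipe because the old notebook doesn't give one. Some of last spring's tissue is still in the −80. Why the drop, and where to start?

My best bet is that a year of blending has selected low expressers, through silencing or copy loss. G418 resistance only shows that the marker works. Start by extracting frozen and current tissue together and blotting against an albumin standard.

- If only the old tissue is high, suspect the line first. Restart from an early plate or cryostock, or screen 10 to 20 subclones. Ordinary frozen tissue is unlikely to regrow, but provides a qPCR reference for copy loss.
- Changed conditions would give the same blot, so check the shared recipe for glucose or sucrose. At 1%, either can sharply cut product, at least with the actin5 promoter. If present, run a sugar-free culture alongside through to harvest before subcloning. Also compare media with and without ammonium tartrate in two cabinets, measuring light and temperature.
- If both are low, check your standard, extraction and tissue blotting before weighing.

Retransform if nothing recovers, then bank the best clone and restart from it quarterly.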